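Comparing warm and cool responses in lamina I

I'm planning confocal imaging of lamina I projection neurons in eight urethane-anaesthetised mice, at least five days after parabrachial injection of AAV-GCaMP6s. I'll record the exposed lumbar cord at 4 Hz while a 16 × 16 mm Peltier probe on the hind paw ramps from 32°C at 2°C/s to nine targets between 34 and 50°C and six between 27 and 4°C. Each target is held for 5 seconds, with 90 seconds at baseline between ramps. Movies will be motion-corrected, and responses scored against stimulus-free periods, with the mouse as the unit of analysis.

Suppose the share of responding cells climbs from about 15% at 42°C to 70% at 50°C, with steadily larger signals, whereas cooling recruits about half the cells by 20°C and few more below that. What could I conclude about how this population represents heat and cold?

The obvious reading is that this population represents heat and cold differently. Heat intensity is graded, through both recruitment of more cells and larger responses, whereas most cold-responsive cells are already recruited by mild cooling.

That could mislead if a 5-second hold were too short for heat responses to develop, making you miss cells and underestimate amplitudes. However, the ramp is part of the stimulus. Reaching 50°C takes 9 seconds, and the probe spends the last 4 above 42°C, giving at least 9 seconds in that range. Nerve endings in thin mouse skin follow the probe within roughly a second or two, and GCaMP6s rises in under a second. A longer hold might add a few slow responders, but it would be very unlikely to erase a climb from 15% to 70%. Nor would missed heat responses explain the cooling plateau, where the colder targets involve longer stimuli yet add few cells.

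So the reading holds, provided the pattern is consistent across your eight mice. Under these conditions, lamina I spinoparabrachial neurons encode increasing noxious heat by both number and strength of responses, while cooling recruits about half the population by 20°C, with few cells reserved for more intense cold. Because 70% and 50% sum to more than 100%, at least about a fifth respond to both. Response amplitudes below 20°C will tell you whether the cells already recruited also grade cold intensity.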